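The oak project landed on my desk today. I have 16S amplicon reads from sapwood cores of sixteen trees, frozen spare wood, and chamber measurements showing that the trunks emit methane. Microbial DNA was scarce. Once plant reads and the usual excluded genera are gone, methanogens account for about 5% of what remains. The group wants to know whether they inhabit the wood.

The emissions make it tempting to say yes, but would my table look different if this DNA had entered at the bench? It might look identical. Archaea, methanogens included, show up in blank extractions, and our exclusion list descends from work on bacteria. It would have kept them either way.

What I need is a sequenced negative that could have caught them. I will gather rinses of the cleaned corer, extractions without wood, and PCRs without template, then run all of them with each primer pair used on the trees. Invisible products still go to the sequencer.

Working from the complete table, I will ask how often and how strongly each exact methanogen variant occurs in wood and in negatives. Shared variants need a look at adjacent wells before I discard anything. I cannot lean on the 5%, because deleting other reads raised it and nobody has established a trustworthy threshold.

If a variant recurs across trees, stays out of the negatives, and returns from the spare wood, I will call it a probable inhabitant.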